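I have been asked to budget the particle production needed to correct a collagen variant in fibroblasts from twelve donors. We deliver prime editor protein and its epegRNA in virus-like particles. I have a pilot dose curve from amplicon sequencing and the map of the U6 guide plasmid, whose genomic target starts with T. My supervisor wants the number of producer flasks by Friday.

Flask count depends on potency, so I should check the guide before extrapolating. The map shows a G prepended for transcription, giving 21 nucleotides. With such brief delivery, that can cost about three- to fivefold in editing, probably through poorer Cas9 loading. I could be budgeting for an avoidable weakness. I will build two 20-mers, one keeping the T and one replacing it with G. Since few targets have been examined, I will titrate both against the original at equal particle numbers, compare below saturation, and calculate flasks from the best curve.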